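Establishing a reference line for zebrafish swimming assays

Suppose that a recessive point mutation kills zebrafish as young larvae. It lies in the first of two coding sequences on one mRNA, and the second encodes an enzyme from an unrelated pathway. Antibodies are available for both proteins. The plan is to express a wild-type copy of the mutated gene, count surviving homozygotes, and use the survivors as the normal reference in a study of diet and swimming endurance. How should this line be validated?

Survival counts arise from animals having enough essential function to stay alive, so healthy and impaired survivors count equally. At a bicistronic locus, a point mutation assigned to one gene can also deplete the other protein, even one with an independent function. Replacing the mutated gene may then restore survival while leaving a second deficiency. This is established for just one fly allele, so the fish line needs its own check.

1. Raise rescued homozygotes beside controls matched for age and genetic background.
2. Blot the partner enzyme in independent samples. Divide its signal by a loading control, then by the same ratio in control fish.
3. Score swimming and any defects expected from a shortage of that enzyme. Include malformed animals, since discarding them hides incomplete rescue.

If the results are normal, keep the line. If there is a deficit, first try a construct with both coding sequences intact. Should the deficit persist, examine genetic background, insertion site and transgene expression. If the construct corrects it, use those fish as the reference for the diet study.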